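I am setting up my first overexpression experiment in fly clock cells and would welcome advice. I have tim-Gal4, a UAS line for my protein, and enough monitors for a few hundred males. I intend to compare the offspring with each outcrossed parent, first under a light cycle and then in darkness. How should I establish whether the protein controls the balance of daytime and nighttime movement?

Obtain two more stocks before you start, such as UAS-lacZ and UAS-luciferase. Proteins with no relevant function can move activity between day and night when tim-Gal4 drives them. Your outcrossed parents bear no such expression load, so your design could credit your protein with an entirely nonspecific effect. Normal period and rhythm strength would not exclude this.

1. Match the three UAS lines for background, copy number and, if possible, vector and insertion site.
2. Prepare each with and without the driver, and include the driver alone.
3. Monitor about 32 males per genotype simultaneously for five light-dark days and at least four days of darkness.
4. Compute (D − N)/(D + N) per fly and lighting condition from mean day and night activity. Examine both components too.
5. Use ANOVA with Tukey's test to ask whether your protein differs consistently from both unrelated proteins as well as its parental controls. Check that the undriven lines do not account for this.

If the unrelated proteins produce the same shift, report that you found no evidence of specificity.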